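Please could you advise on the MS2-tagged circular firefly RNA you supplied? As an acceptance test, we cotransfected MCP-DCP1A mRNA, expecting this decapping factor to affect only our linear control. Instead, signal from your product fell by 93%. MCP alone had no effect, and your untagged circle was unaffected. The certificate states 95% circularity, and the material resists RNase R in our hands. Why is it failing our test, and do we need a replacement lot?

These results don't suggest a faulty lot, and a replacement would probably behave the same way. Tethered DCP1A can repress a true circle as strongly as this, so please drop it from your acceptance test. DCP1A is a scaffold for the decapping enzyme DCP2, but its repression does not need a cap. It may recruit other repression or decay factors, though the mechanism is unsettled. Your controls show that the loss requires both DCP1A and the hairpins, but they don't test circularity. Tethered CNOT7 would mislead you in the same way, since it represses circles despite their having no tail.

To identify the cause, compare MCP-DCP1A with MCP alone by junction RT-qPCR, ideally with a northern blot:

- If the circle persists while light falls, translational repression or sequestration is likely. RNA trapped in endosomes can mask decay, so interpret a small change cautiously.
- If the circle disappears, recruited factors are probably triggering its cleavage and decay, which can happen to a true circle.
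- Less likely, linear contaminants produce most of the light. Transfect equal amounts of RNase R-treated and mock-treated, repurified material. Retained signal and repression would argue strongly against this.

For acceptance, we suggest RNase R digestion with a linear control, followed by a denaturing gel. For independent confirmation, cut with RNase H and one complementary DNA oligo: a circle gives one full-length linear product, whereas linear RNA gives two fragments.

If either test shows substantially more linear material than certified, please send us the gel and lot number to discuss replacement.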